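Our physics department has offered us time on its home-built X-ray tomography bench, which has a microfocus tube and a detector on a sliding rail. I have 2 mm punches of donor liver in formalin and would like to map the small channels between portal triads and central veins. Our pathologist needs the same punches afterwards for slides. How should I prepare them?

Start with a narrow, unstained paraffin core, a long scan, drift correction and phase retrieval. This can resolve cells, but success varies between laboratories and liver can be stubborn, so verify against stained sections from that core.

Should contrast fall short, freeze-dry other fixed, unstained punches and scan them dry, because air outlines the channels more strongly than wax. Rehydration and paraffin embedding afterwards still allow H&E and immunostaining. Architecture largely persists, although volume may drop to about 30% (two-thirds in length). Evidence is thin, so check dimensions and antibodies against a conventionally processed punch.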